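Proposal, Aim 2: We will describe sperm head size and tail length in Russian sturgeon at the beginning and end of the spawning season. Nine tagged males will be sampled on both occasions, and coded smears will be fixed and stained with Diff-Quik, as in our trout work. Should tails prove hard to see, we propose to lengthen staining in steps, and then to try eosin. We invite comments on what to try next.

Review: The fallback adjusts a treatment until one part of the specimen looks good, without watching what becomes of the other parts. Optimising in that way can reward the very conditions that do the most damage, because success is judged by visibility while the data depend on size.

Your search would be steered by the tail, and the head would bear the cost. In Russian sturgeon, the standard Diff-Quik schedule already swells fixed heads. At a minute per solution the swelling is marked and the tails are still faint. Both seasonal means would be too high, and since the swelling is neither explained nor quantified, you couldn't assume that it cancels between them.

I would drop the time series. Going down to five seconds protects the head but barely shows the tail, and eosin offers a similar choice between swelling and poor outlines. Budget for Spermac from the outset, with 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, each followed by a wash. It reveals both structures at close to their electron microscopy dimensions. The supporting evidence is limited, so confirm on your first slides that heads are slender and tails complete.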